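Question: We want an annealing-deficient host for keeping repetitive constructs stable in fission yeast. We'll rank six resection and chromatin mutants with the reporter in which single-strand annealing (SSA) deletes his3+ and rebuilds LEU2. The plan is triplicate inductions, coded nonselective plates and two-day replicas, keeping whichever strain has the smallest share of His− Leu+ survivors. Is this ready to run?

Best answer: Your ranking rewards the absence of a signal several steps removed from the event you care about. Anything that interrupts those later steps looks like success. Bacterial geneticists meet this when they track gene duplications with an adjacent fluorescent marker: some duplications leave the marker out, and amplified clones get scored as single-copy.

For you, the event is annealing, and the later steps are expressing LEU2 and growing within two days. A mutant that stumbles there will seem worse at SSA than it is, so your winner might still delete repeats readily. This misclassification happens in fft3Δ, for reasons not yet known. The evidence is limited, so each of your strains needs its own check.

A colony that won't grow without leucine may still have completed SSA, so add genotyping before you run. Sequence the junction in at least 10–20 His− Leu− colonies per strain, taken from the nonselective plates. If f is the fraction with the SSA product, estimate SSA among survivors as (His− Leu+ + f × His− Leu−) / all colonies, and give a binomial interval for f. Because cells that fail to anneal usually die, multiply by survival relative to uninduced controls and correct for uninduced background before ranking. For your finalists, follow cutting and product formation by qPCR through 24 hours to see whether annealing is merely late.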